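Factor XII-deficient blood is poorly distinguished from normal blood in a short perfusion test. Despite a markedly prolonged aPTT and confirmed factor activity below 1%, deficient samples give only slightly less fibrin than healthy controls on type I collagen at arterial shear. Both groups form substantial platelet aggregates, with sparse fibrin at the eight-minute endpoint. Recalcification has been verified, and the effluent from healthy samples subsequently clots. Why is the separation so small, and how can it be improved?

The likeliest explanation is that your healthy controls make too little fibrin for the loss of factor XII to show. Collagen recruits platelets well but is a weak contact activator, and arterial flow removes activated factors quickly, so eight minutes may barely exceed the normal lag. The aPTT separates the samples because it uses a powerful activator without flow. Clotting of the effluent shows that the blood can coagulate given time, but says little about activation on the collagen.

First, check that there is no corn trypsin inhibitor (CTI) in the collection tubes, since it would make the controls behave as deficient. Then optimise with healthy blood to conserve patient samples.

I would try collagen overlaid with tissue factor (TF) as the primary surface. Fibrin formation on immobilised TF can remain partly factor XII-dependent at arterial shear, so raising the control signal can widen the absolute gap. Start with about 500 pM coating solution and titrate until control fibrin forms mainly between four and eight minutes. This may not hold in every setup, so first check that 40 µg/mL CTI removes more fibrin coverage there than on plain collagen.

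Alternatively, lower the shear to about 100 to 300/s, run at 37°C and image every 30 to 60 seconds for 15 to 20 minutes. Either way, compare time to fibrin onset as well as coverage, because a single endpoint can miss a substantial delay.

If separation remains weak, coat kaolin with the collagen to provide a defined contact trigger. Try a few loadings, rinse off loose particles and choose the lowest that reliably gives strong control fibrin. Keep the activator on the surface, as adding it to the blood invites upstream clots. This tests contact pathway function, so retain plain collagen spots if collagen's own contribution is your question.

Should deficient blood also form plenty of fibrin, reduce any coated TF. On uncoated collagen or kaolin spots, suspect trace TF contamination. Discard the first few millilitres at venepuncture and test a TF-blocking antibody or active site-inhibited VIIa.

To validate the assay, show that a XIIa inhibitor makes healthy blood resemble deficient blood, and that restoring purified factor XII to about 30 µg/mL of plasma rescues the defect. Keep the interval between recalcification and perfusion fixed throughout, since waiting preferentially activates the healthy samples.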